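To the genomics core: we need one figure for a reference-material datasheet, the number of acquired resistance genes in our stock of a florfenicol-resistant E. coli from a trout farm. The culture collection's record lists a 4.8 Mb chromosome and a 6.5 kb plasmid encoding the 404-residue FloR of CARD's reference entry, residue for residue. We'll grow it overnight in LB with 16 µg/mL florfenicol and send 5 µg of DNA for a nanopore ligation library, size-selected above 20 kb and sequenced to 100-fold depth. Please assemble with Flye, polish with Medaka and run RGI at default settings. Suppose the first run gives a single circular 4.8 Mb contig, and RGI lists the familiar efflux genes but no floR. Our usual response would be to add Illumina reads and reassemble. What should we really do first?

RGI can only report what is in the assembly, so a missing floR could mean that the gene was absent from the cells, went unrecognized, or never reached the sequencer.

Could your stock have lost the plasmid? That fits poorly with overnight growth in 16 µg/mL florfenicol. Increased chromosomal efflux could conceivably allow growth, but the familiar efflux genes occur in susceptible E. coli too, so listing them is no evidence of that. Had floR moved into the chromosome, it should appear in your closed contig.

Could nanopore errors be hiding it? That is what Illumina polishing would fix, but the recorded protein matches CARD exactly, and at 100-fold depth a few residual substitutions should still leave a hit. A frameshift might spoil the call, but it would not remove an entire plasmid from the assembly.

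The library preparation could do exactly that. An intact 6.5 kb circle has no ends for adapter ligation, and a broken one falls far below the 20 kb cutoff. You would get the same tidy chromosome whether or not the cells carried the plasmid. Flye can also drop small plasmids, but reassembly cannot recover molecules that were discarded. Illumina reads from unselected DNA would probably find it, though a transposase-based nanopore library opens circles directly and uses the platform already in hand. PCR would confirm floR, but would not reveal any other resistance genes beside it, and you need a total.

So first run a rapid transposase library on the original DNA with no size selection, assemble the small plasmid from those reads, and rerun RGI. I am highly confident that floR will appear. For the datasheet, count only acquired genes across both replicons, leaving out the intrinsic efflux hits.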